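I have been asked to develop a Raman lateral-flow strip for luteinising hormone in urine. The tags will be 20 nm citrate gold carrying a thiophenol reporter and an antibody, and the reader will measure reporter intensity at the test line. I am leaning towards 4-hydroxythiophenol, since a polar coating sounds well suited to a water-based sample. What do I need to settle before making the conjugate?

The tags have to travel through a membrane, so I need them dispersed, and polarity does not promise that. On 60 nm citrate gold in dilute borate, about 4 µM hydroxythiophenol precipitates everything. The useful guide there is the para group's Hammett constant: fresh coatings stay suspended above roughly −0.2, and hydroxy sits at −0.37.

I can't assume the same boundary at 20 nm, but it makes nitro and cyano better opening bets. I'll treat separate aliquots with the cyano reporter, the hydroxy reporter, 4-nitrobenzenethiol and plain acetonitrile, at my intended dose and in my own buffer. After identical spins suited to these smaller particles, I'll resuspend equally and compare colour and absorbance at their plasmon peak.

The last two tubes are my controls, and I'll adjust conditions until both stay dispersed. Any candidate that stays red and matches them qualifies, even hydroxy. Then I'll repeat with linker and antibody, and in running buffer and urine.

I'll order nitro and cyano today and build the strip around the clearest reporter that passes.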